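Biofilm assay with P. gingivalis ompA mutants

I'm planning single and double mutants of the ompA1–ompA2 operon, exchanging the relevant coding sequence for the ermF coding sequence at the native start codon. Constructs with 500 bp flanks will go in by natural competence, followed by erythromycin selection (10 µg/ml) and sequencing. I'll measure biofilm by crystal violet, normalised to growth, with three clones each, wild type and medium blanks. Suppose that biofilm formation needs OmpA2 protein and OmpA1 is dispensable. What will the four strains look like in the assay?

The straightforward prediction is that strains keeping ompA2 will form biofilm and strains lacking it will not.

That could fail if replacing ompA1 also silenced ompA2 downstream, making the ompA1 mutant look defective for its neighbour's sake. Such polarity usually arises when a cassette brings a terminator or an opposing promoter, or when a premature stop leaves a long untranslated stretch of message. Your design exchanges one coding sequence for another at the native start codon. The operon's promoter still drives transcription through a translated ermF and on into ompA2, which keeps its own ribosome binding site. Expression might shift modestly, but there is no good reason to expect OmpA2 to be lost.

The straightforward prediction therefore holds. Wild type and the ompA1 mutant should give strong, similar crystal violet staining after normalising to growth. The ompA2 mutant and the double mutant should both stain much more weakly, towards the medium blank, with the double mutant no worse than the ompA2 single and the three clones of each agreeing.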